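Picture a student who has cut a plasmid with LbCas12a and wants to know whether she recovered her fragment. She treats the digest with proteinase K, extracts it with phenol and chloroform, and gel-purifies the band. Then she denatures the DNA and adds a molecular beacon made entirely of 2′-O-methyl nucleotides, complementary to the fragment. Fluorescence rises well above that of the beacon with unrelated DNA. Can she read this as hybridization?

Yes, she can. You would worry if the beacon shared a tube with activated LbCas12a, which can cut fully 2′-O-methyl or phosphorothioate strands and light them up. Complete protection then takes locked nucleic acid at every position, since partial substitution only slows or steers cutting. Findings vary between labs, so you would check such a probe on a gel. But her enzyme was digested and extracted away before the beacon arrived. She should subtract the unrelated-DNA background as usual and take the signal as evidence that she recovered her fragment.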